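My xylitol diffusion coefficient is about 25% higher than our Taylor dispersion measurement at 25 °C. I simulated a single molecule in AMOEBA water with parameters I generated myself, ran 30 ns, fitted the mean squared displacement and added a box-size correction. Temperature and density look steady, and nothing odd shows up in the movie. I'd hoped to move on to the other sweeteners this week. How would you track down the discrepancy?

I'd suspect the displacement fit first, because a single molecule gives noisy statistics at long lag times. Unwrap the center-of-mass trajectory, split it into six 5 ns blocks, and fit each over roughly 20 to 100 ps, checking that the log-log slope is near one. Fits extending to nanoseconds can easily miss by 25%. If the uncertainty covers the gap, add three to five independent runs.

Next, check the box correction. For a 3 nm cube and a viscosity of 0.89 mPa s, it adds about 0.23 × 10⁻⁹ m²/s, comparable to your whole discrepancy. Apply it once, using your water model's viscosity. A borrowed TIP3P value would greatly overcorrect.

If the excess survives, run a few nanoseconds of pure water with identical settings. Its corrected diffusion coefficient should be near 2.3 × 10⁻⁹ m²/s. A similar excess there implicates the water model or settings, and a low model viscosity can justify reporting a viscosity-scaled value too.

If water passes, examine your parameters, since an overly compact or weakly hydrated xylitol will move too fast. Compare backbone rotamers with NMR couplings and water interaction energies with quantum calculations, then refit whichever fails. If water binds too weakly and your hydroxyl oxygen quadrupoles carry the usual 0.6 or 0.7 scaling, repeat the comparison with full values. They strengthen hydrogen bonding and suit dilute glucose, but are untested for xylitol and unlikely to close a 25% gap alone. Before refitting, check your measurement against published values.

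You can prepare the other sweeteners meanwhile, but hold production until you know whether they would inherit a parameter problem.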